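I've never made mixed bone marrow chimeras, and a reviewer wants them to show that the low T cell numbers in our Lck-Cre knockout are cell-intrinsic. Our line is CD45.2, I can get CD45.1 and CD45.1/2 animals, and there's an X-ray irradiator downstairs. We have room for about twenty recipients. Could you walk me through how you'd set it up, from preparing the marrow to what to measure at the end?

I'd use CD45.1 recipients and CD45.1/2 competitors, so surviving host T cells are distinguishable. Give ten recipients knockout plus competitor marrow at 1:1, and ten control plus competitor, ideally using Cre-positive, non-floxed controls because Lck-Cre itself can affect thymocytes.

Use sex-matched recipients aged eight to twelve weeks. Two doses of 4.5 to 5.5 Gy, three to four hours apart, are typical, but use your facility's validated, approved dose.

Flush femurs and tibias from two or three donors per genotype into cold sterile medium, filter, deplete T cells with CD90.2 beads and count. Check each mixture by flow, then inject five million cells in 100 to 200 µL PBS intravenously within 24 hours of irradiation. Prepare 30% extra and borrow an experienced injector. Provide wet food and antibiotics per local practice, and monitor weight daily for two weeks.

Bleed at six weeks and harvest at ten to twelve. Measure donor contributions and counts in thymic DN, DP and single-positive subsets, and naive and memory CD4 and CD8 cells in spleen and nodes. Normalize each mouse's test-to-competitor ratio to its B cell ratio to correct for engraftment.

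Selective loss of knockout T cells shows an intrinsic defect, whereas rescue suggests an extrinsic one. Before calling any subset rescued or spared, check deletion by genomic PCR in sorted knockout-derived naive and CD44-high cells, both CD4 and CD8, since cells that escaped Cre carry the same CD45.2 marker and can dominate the CD44-high pool. If knockout cells are too scarce to characterize, follow up at 80:20.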